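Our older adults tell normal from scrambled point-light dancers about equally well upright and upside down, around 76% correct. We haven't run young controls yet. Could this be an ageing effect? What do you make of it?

I'd suspect the foils before ageing, since older adults generally still show inversion effects with point-light walkers. Scrambling often changes compactness, symmetry or synchrony, which people can spot either way up without seeing a dancer. Shifting whole limbs in time can also hide the effect, probably because both figures still look human and suffer equally from inversion. If yours do that, pilot desynchronising the joints within each limb.

Run six to eight young adults on the identical task. If they also show no difference, try single frozen frames: similar accuracy points to a shape cue, and a drop suggests motion. Then match the foils on that cue, or fall back on judging a walker's direction in scrambled-walker noise.

Check individual clips too, because 76% could be a mix of obvious and impossible ones that need replacing. If you used a staircase, compare thresholds, since it equalises accuracy.

If the young adults show a clear upright advantage, ageing becomes plausible. Test the age by orientation interaction with upright performance matched.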